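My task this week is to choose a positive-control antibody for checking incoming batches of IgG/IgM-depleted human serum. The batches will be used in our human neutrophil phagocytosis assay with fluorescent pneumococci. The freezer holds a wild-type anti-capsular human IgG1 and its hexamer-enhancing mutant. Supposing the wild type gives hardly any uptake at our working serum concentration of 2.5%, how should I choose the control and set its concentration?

A rushed note saying "wild type is inactive" would claim too much, since such an antibody can still work in mouse serum and protect mice. That matters when planning animal doses. My control only has to perform in human serum, exactly where I'm testing it, so the usual titration answers my question. I'll run twofold dilutions in a trusted batch at 2.5%, with no-antibody and heat-inactivated wells. If the mutant gives clear, heat-sensitive uptake, I'll adopt it at a concentration just below its plateau.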